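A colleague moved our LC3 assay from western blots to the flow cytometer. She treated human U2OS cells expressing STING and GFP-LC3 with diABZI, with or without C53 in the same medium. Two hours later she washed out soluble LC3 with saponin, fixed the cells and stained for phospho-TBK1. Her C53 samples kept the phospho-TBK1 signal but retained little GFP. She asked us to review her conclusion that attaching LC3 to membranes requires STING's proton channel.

Most people would first gate on phospho-TBK1-positive cells, assuming that STING has trafficked normally in them. That gate cannot help. C53 given with the agonist can trap STING in pre-Golgi puncta that still activate TBK1. STING then never reaches the vesicles where most lipidation occurs, which alone could explain the lost GFP. Her data show only that lipidation and TBK1 signaling are separable.

She should change when C53 goes in. First she should fix coverslips after 0, 30, 60, 90 and 120 minutes of diABZI alone and stain STING and GM130. For each cell, she should divide Golgi-overlapping STING intensity by total STING intensity. C53 belongs at the peak of this fraction, before LC3 puncta form, at about 60 minutes for 1 µM diABZI. It stays on until harvest at two hours, alongside agonist-only, C53-only and simultaneous-addition controls.

Her cytometer cannot locate STING, so parallel confocal images must confirm Golgi entry and exit. Reports of trapping differ between labs, so she should image her original condition too. Lost GFP retention with intact trafficking would support channel dependence pharmacologically.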